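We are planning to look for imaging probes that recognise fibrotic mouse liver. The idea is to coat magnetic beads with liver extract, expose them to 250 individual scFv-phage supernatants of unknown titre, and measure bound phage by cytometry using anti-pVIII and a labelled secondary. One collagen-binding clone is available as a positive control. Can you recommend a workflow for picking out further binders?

I would borrow the order that works for atherosclerotic rabbit aorta extract, where the first wash comes after anti-pVIII. In that system it keeps nonspecific signal uniformly low between 10^8 and 10^10 pfu/mL. The customary spin beforehand lifts the signal of concentrated phage regardless of scFv, which would confuse yield with binding in samples like yours.

Bind overnight at 4°C. With the free phage still present, bring each well to 1 µg/mL anti-pVIII and wait an hour at room temperature. Only then pellet the beads (8,000 × g, ten minutes), wash once in PBS and apply the secondary.

Because a flat baseline isn't guaranteed with liver, first put scFv-free phage and your collagen binder through this at 10^8, 10^9 and 10^10 pfu/mL. Look for similar, low readings from the three negative controls. Should the binder's margin over them shrink at the top titre, try titrating the anti-pVIII first. When the controls behave, run all 250 and test those at twice the mean negative signal on fibrotic sections.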